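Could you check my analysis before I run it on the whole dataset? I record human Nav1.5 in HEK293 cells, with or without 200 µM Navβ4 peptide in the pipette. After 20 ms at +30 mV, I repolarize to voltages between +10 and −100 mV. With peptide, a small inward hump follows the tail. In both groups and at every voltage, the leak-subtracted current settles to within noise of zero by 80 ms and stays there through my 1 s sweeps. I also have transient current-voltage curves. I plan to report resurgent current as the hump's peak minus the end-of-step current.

Your plan suits these recordings. End-of-step subtraction causes trouble when a separate inward current grows during repolarization. Nav1.9 has such a component, probably window current, and subtracting its final value removes current that had not yet developed at the early resurgent peak. Your traces settle at zero and remain there for a second in both groups, so the end of the step is a sound baseline.

Go ahead as follows.

1. Apply the same criteria for seal quality, series resistance and leak correction to both groups.
2. Overlay normalized traces with and without peptide at each voltage. Use the peptide-free cells to find when the ordinary tail has decayed.
3. Find the largest inward current after that time, using identical filtering and cursor rules for all cells. If the hump merges with the tail at very negative voltages, mark it as unresolved there.
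4. Average the last 10 ms of the step and subtract that value from the peak. In your cells, this should only remove a small residual offset.
5. Calculate 100 × (baseline-subtracted peak)/(peak transient current), taking the denominator from the same cell's current-voltage curve.
6. Plot this percentage against repolarization voltage for each group, treating each cell as one observation. The peptide-free group shows how much apparent signal comes from noise and leftover tail.
7. Measure time to peak and fit the falling phase if you also want to describe the kinetics.

Compare sweeps taken at similar times after break-in, since the peptide needs a few minutes to diffuse into the cell. In your methods, give the tail cutoff and baseline interval, and show one full-length trace from each group. You have no late component to separate, and the recordings you already hold are enough for this analysis.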